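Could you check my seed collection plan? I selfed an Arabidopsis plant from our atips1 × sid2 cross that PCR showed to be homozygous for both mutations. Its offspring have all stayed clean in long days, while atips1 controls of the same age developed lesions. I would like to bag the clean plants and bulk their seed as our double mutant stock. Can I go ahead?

Clean leaves in atips1 can mean either one or two defective SID2 copies, because the normally recessive sid2 allele suppresses these lesions dominantly. That matters when the selfed parent is heterozygous, since only a third of its clean offspring are then double homozygotes. Your parent was confirmed homozygous at both loci, so its selfed offspring are all double mutants and there are no heterozygotes to sort out. Your controls also show that induction worked. Go ahead and bag the plants, bulk the seed and label it as planned.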